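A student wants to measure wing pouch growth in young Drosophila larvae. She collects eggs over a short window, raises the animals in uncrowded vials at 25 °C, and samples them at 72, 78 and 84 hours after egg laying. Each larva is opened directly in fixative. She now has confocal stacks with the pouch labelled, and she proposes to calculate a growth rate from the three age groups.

Segment each pouch in three dimensions first, since young discs thicken and bend and their projected area misses some growth.

**Question 1. How should she turn the volumes into a rate?**

She should calculate ln(V₂/V₁)/(t₂ − t₁) for each six-hour interval, using the mean volume at each age. Different animals supply each time point, so this is a population estimate, and its uncertainty should treat larvae as the replicates.

**Question 2. When can discs of this age give misleadingly low rates?**

They can slow during many hours in low-ecdysone culture medium, possibly because extracellular adenosine inhibits proliferation. In that setting, adenosine deaminase at about 8.3 ng/ml is reported to help and is worth testing against vehicle.

**Question 3. Does that concern alter her analysis?**

It does not, because her larvae were opened in fixative. All the growth took place inside animals with their own deaminases, and no tissue spent time in culture. She should proceed as proposed and report the result as growth in vivo at 25 °C.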